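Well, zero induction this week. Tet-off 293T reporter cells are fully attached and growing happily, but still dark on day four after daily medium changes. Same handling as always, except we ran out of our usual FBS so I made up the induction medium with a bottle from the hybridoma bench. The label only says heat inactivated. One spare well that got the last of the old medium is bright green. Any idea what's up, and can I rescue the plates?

The borrowed FBS almost certainly contains tetracyclines, which survive heat inactivation and keep Tet-off cells repressed. Your green well shows that the cells can still induce, so the plates should be recoverable.

1. Make fresh medium with your usual FBS or a borrowed tetracycline-screened lot.

2. Rinse gently twice with warm medium, refeed, and change again after several hours to remove drug released from the cells.

3. If they are crowded, split into fresh plates, which also reduces carryover.

Expect green within two to three days, counting the switch as time zero. If they stay dark, or timing matters to the experiment, start fresh plates. Label that bottle as unsuitable for Tet work, and test future lots on this reporter first.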